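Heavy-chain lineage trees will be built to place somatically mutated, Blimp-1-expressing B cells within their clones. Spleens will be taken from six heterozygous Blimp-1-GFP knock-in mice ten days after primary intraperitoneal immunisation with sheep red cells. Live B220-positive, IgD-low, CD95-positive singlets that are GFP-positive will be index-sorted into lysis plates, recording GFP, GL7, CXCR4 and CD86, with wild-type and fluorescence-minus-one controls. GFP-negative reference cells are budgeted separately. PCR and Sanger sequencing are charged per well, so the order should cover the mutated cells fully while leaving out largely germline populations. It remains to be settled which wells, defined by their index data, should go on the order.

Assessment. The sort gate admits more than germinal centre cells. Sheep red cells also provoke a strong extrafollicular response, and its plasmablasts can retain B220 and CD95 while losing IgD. Would requiring GL7 remove such cells without losing mutated ones? Germinal centre cells appear to shed GL7 as Blimp-1 rises, while keeping their mutations, so that rule could cut off the most differentiated branches. Ignoring GL7 would admit the extrafollicular cells instead. GL7 and GFP therefore need reading together, although logic alone cannot say which combinations are mutated. That comes from others' sequencing of such cells, and the evidence is modest. Within this B220-positive, CD95-positive gate, GL7-low bright cells tend to be well mutated, as do both GL7-positive fractions. The mostly germline cells are the GL7-negative dim ones, along with conventional B220-intermediate plasma cells, which the gate should largely exclude.

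The order will cover GL7-positive dim, GL7-positive bright and GL7-low or negative bright wells, and omit GL7-negative dim wells. CXCR4 and CD86 will serve only as annotations, since mutations persist across zones. A few wells from each fraction, including the rejected one, will be sequenced first to confirm that the pattern holds in these mice.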